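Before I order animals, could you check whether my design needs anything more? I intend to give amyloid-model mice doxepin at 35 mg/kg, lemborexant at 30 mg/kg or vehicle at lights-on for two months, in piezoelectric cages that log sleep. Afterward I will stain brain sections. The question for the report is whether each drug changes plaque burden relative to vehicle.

Piezo cages infer sleep from movement and breathing, and can overstate it more under high-dose doxepin than under lemborexant. That matters when a conclusion depends on two drugs producing equal sleep. Your question compares each drug with vehicle on stained tissue, so the sleep estimate never enters the answer, and EEG/EMG implants are unnecessary.

Randomize the mice, quantify plaques blind, and report each drug's difference from vehicle with a confidence interval. Describe any cage readings as "piezo-estimated sleep", and go ahead with the design you have.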